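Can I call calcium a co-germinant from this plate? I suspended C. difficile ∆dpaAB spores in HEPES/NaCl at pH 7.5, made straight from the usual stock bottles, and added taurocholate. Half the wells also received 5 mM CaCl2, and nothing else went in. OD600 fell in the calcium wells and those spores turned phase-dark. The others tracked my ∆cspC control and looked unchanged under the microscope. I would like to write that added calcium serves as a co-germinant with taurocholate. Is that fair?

Yes, that is the right reading.

The time to doubt such a result is when the negative wells have been stripped of calcium. C. difficile seems to need low-micromolar calcium to germinate at all, probably as a cofactor, whereas it takes millimolar calcium to serve as the sole co-germinant. A few micromolar EGTA can therefore stop germination even when another good signal is present. Someone with that design would need untreated wells with no added calcium, plus a separate EGTA titration with equimolar add-back.

You made your buffer from ordinary stocks and added no chelator, so both sets of wells kept their trace background. They differ by the millimolar supplement, which is exactly what your sentence is about. Your negative wells also contain no amino acid co-germinant, so dormancy there is expected.

Plot OD600 relative to its starting value, show the settling control and the micrographs, and label the baseline "no added calcium." Your sentence can stand as written, and it needs no depletion experiment to support it.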